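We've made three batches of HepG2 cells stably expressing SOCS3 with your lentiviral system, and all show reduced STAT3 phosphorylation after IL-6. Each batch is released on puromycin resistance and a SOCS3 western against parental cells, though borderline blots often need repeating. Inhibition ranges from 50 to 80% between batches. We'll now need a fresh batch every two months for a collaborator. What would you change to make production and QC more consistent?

I'd stop making new batches and supply your collaborator from one frozen bank, since each transduction adds variation. Expand a strongly inhibiting, early-passage batch into about 10 master and 20 working vials, then ship a vial every two months.

Release the bank on function, which resistance and SOCS3 blots only indirectly reflect. Serum-starve for four hours, give 20 ng/mL IL-6 for 20 minutes, and measure pSTAT3 (Tyr705) over total STAT3 by ELISA against parental or, ideally, empty vector cells. Agree a threshold, perhaps 70% inhibition across three runs, and check mycoplasma and STR identity once. Keep the western for troubleshooting, without requiring a stronger band than parental. SOCS3 suppresses its own STAT3-driven gene, so a working transgene may add little to the total.

First compare all three batches side by side, as some spread may be assay noise. Then confirm that inhibition survives two months in culture, and send vials more often if it fades.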